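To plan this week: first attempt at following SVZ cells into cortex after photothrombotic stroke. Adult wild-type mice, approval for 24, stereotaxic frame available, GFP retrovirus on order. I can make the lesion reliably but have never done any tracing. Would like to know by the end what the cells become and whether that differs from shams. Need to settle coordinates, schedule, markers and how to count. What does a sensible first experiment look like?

I'd pilot four mice, checking SVZ and migratory stream labeling at one week, then run ten strokes and ten shams. Retrovirus labels only dividing cells, so expect few in cortex.

Inject 1 µl of at least 10^8 TU/ml at 0.1 µl/min, roughly 0.8 mm anterior to bregma, 1.2 lateral and 2.2 below dura. Wait five minutes before withdrawing. Lesion two days later, clear of the track, so reactive cortical glia aren't labeled. Shams get virus and dye without light.

Perfuse at four weeks and cut 40 µm sections. Stain GFP with DCX and NeuN for neurons, GFAP for astrocytes (your likeliest result), and Olig2 for oligodendroglia.

Count every sixth section blind, excluding the track, and report numbers per mouse, since shams may have too few cells for percentages. If pilot labeling is sparse, consider lentivirus, accepting lower specificity.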